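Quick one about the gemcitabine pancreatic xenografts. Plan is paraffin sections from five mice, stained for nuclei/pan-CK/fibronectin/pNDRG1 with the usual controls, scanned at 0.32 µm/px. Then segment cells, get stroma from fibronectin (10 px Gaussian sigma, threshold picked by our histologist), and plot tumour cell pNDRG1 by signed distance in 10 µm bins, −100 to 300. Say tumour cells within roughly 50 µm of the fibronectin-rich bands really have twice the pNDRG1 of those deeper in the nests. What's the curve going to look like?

The first thing to compare is the blur against the biology. Your 10 px sigma is 3.2 µm, smaller than a tumour cell at roughly 10 to 15 µm, a third of a bin and about a fifteenth of the proposed zone. For distinct fibronectin bands, a reasonable change of threshold should move the border by a few micrometres. That slides the curve by perhaps half a bin, whereas erasing or inventing a 50 µm zone would take errors of tens of micrometres or the loss of whole bands. Your histologist would see those on the overlay, and smoothing fibronectin doesn't alter the measured pNDRG1.

Sectioning also matters a little. An obliquely cut zone looks wider, with a 30 degree tilt turning 50 µm into about 58, and some apparently deep cells will lie near stroma outside the section. That softens and extends the shoulder, but shouldn't remove it.

What does run out is cells at the ends of the axis. Reaching −100 µm requires a stromal band about 200 µm wide with tumour cells in its middle, while +300 requires a nest about 600 µm across. Those bins may be sparse or dominated by one mouse, so show their cell counts. The informative region, from 0 to about 100 µm, should be much better populated.

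Taking negative distances as inside stroma, expect a high shoulder at about twice the deep-nest level from the border to around +40 µm, a decline over roughly 40 to 70 µm, and a low plateau beyond that, getting noisier towards 300. Any pan-CK-positive cells just inside the stromal mask should also be high, with erratic or empty bins further left. The ratio will be near two after background subtraction and somewhat smaller without it. Your pipeline should recover the pattern you describe.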